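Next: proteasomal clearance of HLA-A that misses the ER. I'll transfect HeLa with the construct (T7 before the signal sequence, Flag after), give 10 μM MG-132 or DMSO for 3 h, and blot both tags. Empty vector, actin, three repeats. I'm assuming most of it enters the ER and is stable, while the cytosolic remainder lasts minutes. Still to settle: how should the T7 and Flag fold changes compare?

Each fold change depends on how much protein is rescued relative to the pool already present. Full-length T7 signal comes from molecules that retain their signal sequence, here the short-lived cytosolic population. Flag detects those molecules plus the much larger, stable ER-derived population, which has lost T7 by cleavage.

As a rough illustration, a cytosolic half-life of 10 minutes gives a steady pool equal to about 14 minutes of production. Complete inhibition for 180 minutes would raise that pool about 13-fold. If 5% of new chains miss the ER and the stable pool represents about 15 hours of synthesis, the same rescued material adds only about 1% to total Flag.

One possible complication is that MG-132 acts incompletely and can slow translation through cellular stress. Erasing the T7 increase would require synthesis to collapse or most degradation to continue, and neither is likely at 10 μM for three hours. Even half the ideal accumulation would leave a large rise.

Another is that overexpressed heavy chains lacking enough β2-microglobulin can undergo ER-associated degradation, so MG-132 could raise Flag independently. Matching the T7 response would require most of that pool to turn over within minutes, contrary to the assumed stability. A modest contribution would leave the comparison intact.

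The T7 fold change should therefore greatly exceed the Flag fold change. Full-length T7 should rise severalfold, possibly around tenfold, while total Flag stays near one or rises slightly. If the precursor resolves as a separate Flag band, that minor band should track T7. The DMSO T7 band may be too faint to quantify, in which case its increase should be reported as a lower bound.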